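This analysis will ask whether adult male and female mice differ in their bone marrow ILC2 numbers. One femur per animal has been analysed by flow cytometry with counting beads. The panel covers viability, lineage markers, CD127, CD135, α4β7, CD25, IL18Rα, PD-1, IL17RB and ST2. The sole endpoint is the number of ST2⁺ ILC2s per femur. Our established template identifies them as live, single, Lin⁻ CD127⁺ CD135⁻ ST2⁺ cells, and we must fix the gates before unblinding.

These staining patterns arise as developing cells lose α4β7 while gaining IL17RB, then acquire ST2, and only afterwards lose IL18Rα. Conventional α4β7⁺ gating therefore undercounts late committed precursors, which require an ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ definition with α4β7 unrestricted.

Our endpoint concerns cells that already express ST2, and the template selects them directly, so that loss cannot affect it. We will keep the template, set the ST2 boundary with a fluorescence-minus-one control, convert events to cells per femur using the beads, and compare the sexes with each mouse as one observation.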